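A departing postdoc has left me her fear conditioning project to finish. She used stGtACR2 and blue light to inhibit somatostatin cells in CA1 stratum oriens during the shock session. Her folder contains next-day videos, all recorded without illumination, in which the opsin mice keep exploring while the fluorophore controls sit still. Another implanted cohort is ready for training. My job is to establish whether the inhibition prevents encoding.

These videos are the product of two events: something gets stored during the shocks, and the chamber later reactivates it. Inhibiting somatostatin cells frees certain pyramidal cells, which probably get recruited preferentially. With inhibition restored, the chamber might never reach them. Her mice could have learned and still be wandering around.

I therefore need to recreate the training state. Where? This kind of silencing can produce freezing in an unfamiliar arena, but some manipulations seem to need the conditioning chamber too. I'll use both, starting half the mice in each, and leave the laser-off recall test until last.

At 24 hours, each shock-free session will run two minutes off, three on, and two off, with unchanged fibers, wavelength, and power. I'll compare on-minus-first-off percent freezing against fluorophore controls. I also want a light check before conditioning and an opsin group shocked without light.

A reversible, pairing-dependent increase in either place would mean that encoding occurred. Other labs report mixed outcomes, so I have to see this for myself before writing either conclusion.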